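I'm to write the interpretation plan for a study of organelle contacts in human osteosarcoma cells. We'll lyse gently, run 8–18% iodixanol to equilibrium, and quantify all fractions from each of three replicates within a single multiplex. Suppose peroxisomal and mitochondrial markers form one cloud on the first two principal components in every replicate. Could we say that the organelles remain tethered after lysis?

Variation between mass spectrometry runs would be the standard objection, but each profile is measured within one multiplex. My concern is that we'd be treating travelling together as evidence of attachment. Independent objects also travel together when they resemble each other in whatever is being sorted, and a two-axis plot can conceal what differences remain. Here, similar buoyant densities could produce the cloud, and we'd report tethers that needn't exist.

In one osteosarcoma line, these organelles lie close on this gradient and part well only in later components, yet finely stepped pelleting separates them clearly, probably by size. Gradient behaviour is inconsistent between laboratories, with pelleted mouse liver material resolving well in denser iodixanol, so I have to check our own system.

The plan will say that the cloud alone doesn't establish tethering. I'll inspect later components and compare full-profile distances between and within the marker sets. I'll also reserve some lysate, clear it at 200 × g, and collect nine pellets up to about 120,000 × g plus the supernatant. If the two profiles diverge there, the two populations aren't moving wholly as joined units, although a tethered subset would remain possible.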